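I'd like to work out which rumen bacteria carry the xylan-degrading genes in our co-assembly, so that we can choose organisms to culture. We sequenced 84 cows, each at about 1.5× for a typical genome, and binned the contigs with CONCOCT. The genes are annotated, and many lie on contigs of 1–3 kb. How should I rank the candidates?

Secure the gene-to-genome assignments before ranking anything. At this depth, noise and pseudocounts distort CONCOCT's log coverages, so short contigs can land in the wrong organism.

Count reads per contig separately for each cow, and rebin contigs above 1 kb with MetaGen, choosing the cluster number by BIC. Its multinomial mixture handles sparse counts and gains from having many animals.

The improvement is not seen everywhere, so compare both bin sets for single-copy gene completeness, contamination and taxonomic agreement. Rank the better set by xylan pathway completeness, treating strain assignments as tentative.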